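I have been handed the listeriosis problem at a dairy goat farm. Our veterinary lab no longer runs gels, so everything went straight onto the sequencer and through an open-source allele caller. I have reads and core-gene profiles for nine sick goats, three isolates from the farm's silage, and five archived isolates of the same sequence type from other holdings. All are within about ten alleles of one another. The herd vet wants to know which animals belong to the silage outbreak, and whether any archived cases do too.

The routine would be to draw a UPGMA dendrogram and accept everything within seven alleles. But one lineage can reach unconnected farms, and an outsider may be fewer alleles from these goats than some of them are from each other. A cutoff would admit it. So could UPGMA, which assumes equal evolutionary rates and may attach a close outsider before a true member that has changed more. Different software doesn't alter that logic. I need to find out who shares the outbreak's own variants.

First, I'll request many more silage and trough isolates, since three can hardly distinguish shared variants from individual ones. I also need close isolates known to be unconnected, and a somewhat more distant relative as an outgroup.

Second, I'll call alleles from assemblies, combining them with read-based calls if possible, and ignore missing loci pairwise. Read-based core calls alone can misplace an outsider even with the right tree.

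Third comes the decisive change. I'll build a neighbor-joining tree, which permits unequal rates, and root it on the outgroup. The clade containing the silage and the goats known to have eaten it is my provisional outbreak. Distances go beside the tree, and no minimum spanning diagram gets to decide.

Fourth, however convincing that looks, I'll confirm with whole-genome MLST or SNPs. For SNPs, I'll map to a close, ideally closed genome, remove clusters of three or more variants within 1,000 bases, build a bootstrapped maximum likelihood tree, and recount without the outgroup.

Finally, I'll check that the unconnected isolates fall outside, list the variants separating each exclusion from all members, and inspect reads wherever analyses conflict. Feed deliveries and animal movements help settle membership.

The evidence for these settings is narrow and comes from other software, so those unconnected isolates are also my test of our pipeline.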